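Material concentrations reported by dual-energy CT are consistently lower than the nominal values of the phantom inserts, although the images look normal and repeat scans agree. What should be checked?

Check the calibration first, because a repeatable underestimate often means the software's material definitions do not match the phantom. Confirm that the certificate and software report the same quantity. Hydroxyapatite is only about 40% calcium by mass, for example. Then check the kV pair, material slope and background material, since a blood or soft tissue baseline can make water-based inserts read low.

Next, exclude partial volume by using thin slices and regions covering the central half of each insert's diameter, away from its ends. After that, consider beam hardening and scatter. Centre the phantom, check any size setting, and use the recommended quantitative kernel. If you are measuring calcium with syngo.via LiverVNC, its iodine beam-hardening correction overadjusts for size and can make body-sized sequential 80/140 kV scans read low. For calcium, turn it off, enter the slope of low against high energy HU measured at your phantom's size, and recalibrate.

The quickest way to separate these is to plot measured against nominal concentration, including a blank. A constant offset suggests the baseline, while a constant percentage suggests units or calibration slope. Losses confined to narrow inserts indicate partial volume, and losses that shrink when you remove the outer ring or use a smaller phantom indicate beam hardening, scatter or an unsuitable size correction.

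If the inserts are homemade, check stock concentration, dilution and settling, and scan a certified insert alongside them. If that also reads low, check water values at both energies and ask physics or the vendor to review the calibration. A stable, linear bias can be corrected with your own curve for that protocol and phantom size, verified on separate inserts.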